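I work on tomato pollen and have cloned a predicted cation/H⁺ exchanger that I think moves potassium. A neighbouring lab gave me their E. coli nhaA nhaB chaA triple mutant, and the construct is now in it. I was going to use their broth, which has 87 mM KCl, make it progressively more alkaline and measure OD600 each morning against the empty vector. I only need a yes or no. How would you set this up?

Take the KCl out and hold the pH at 8.0. With that supplement, your vector control will grow at 8.0, and by the time it fails, around 8.5, a working exchanger may fail too.

Make broth containing 1% tryptone, 0.5% yeast extract and 100 mM HEPES, adjusted with Tris base alone. Add no salt, as the ingredients already contain potassium. Raise starters in a pH 7.0 batch to OD600 1.0, seed both batches at 1%, and give them a full 24 hours at 37 °C. Next morning may be too soon.

Alongside the vector, run an established K⁺/H⁺ antiporter and one restricted to Na⁺ and Li⁺. Trust the run if everything grows at 7.0 and the potassium antiporter is the only control growing at 8.0. Failing that, try small steps from 7.5 to 8.5 and use the gentlest that separates them.

The evidence for these conditions is slim and comes from halophile proteins. Yours might need more potassium, so repeat a negative with 87 mM KCl. Back up a positive with acridine orange dequenching in everted vesicles, using sodium-free KCl.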